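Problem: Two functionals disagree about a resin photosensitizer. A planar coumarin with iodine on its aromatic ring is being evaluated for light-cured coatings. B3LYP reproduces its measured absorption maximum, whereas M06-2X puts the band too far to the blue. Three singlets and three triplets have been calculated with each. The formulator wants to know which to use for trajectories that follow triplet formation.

Iodine provides large spin–orbit coupling when two states differ in one orbital pair involving perpendicular p orbitals on that atom. Two ππ* states in a flat dye fail this condition. Excitations from iodine's in-plane lone pair (nπ*) satisfy it, coupling to ππ* states by hundreds of cm⁻¹, but three roots may never reach them. Because they transfer charge, B3LYP can underestimate them by more than 1 eV without spoiling the absorption band.

To decide, calculate about ten states of each spin with ADC(2), adding more until you see the iodine nπ* and C–I σ* excitations. Repeat with both functionals in the same basis, and pair up states by their orbitals. Discard any functional that puts these excitations far too low, even if the survivor overshoots S1 by 0.4 eV. Propagate enough states to include the strong coupling partners.

Support for this approach comes from a narrow range of BODIPY dyes. For a coumarin, confirm the important states in your own coupling table, including any carbonyl lone-pair excitations.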